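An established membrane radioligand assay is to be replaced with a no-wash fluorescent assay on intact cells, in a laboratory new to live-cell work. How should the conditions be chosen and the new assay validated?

I'd use NanoBRET with an N-terminally NanoLuc-tagged receptor and a fluorescent antagonist, which gives low background and limits internalisation. If the receptor must remain untagged, use confocal imaging.

Start with 20,000 to 30,000 cells per well in white 96-well plates, in HEPES-buffered HBSS with 0.1% BSA. Measure tracer saturation and kinetics at one fixed temperature, defining nonspecific binding with an unrelated antagonist. Run competitions near Kd for at least five dissociation half-lives, keeping DMSO constant and depletion below 10%.

Validate with about ten ligands spanning the affinity range on three days, aiming for Z′ above 0.5 and antagonist Ki values within threefold of the radioligand results. Check viability, tagged receptor function and optical interference. Expect agonists to look weaker, because cellular GTP reduces high-affinity binding. If low competitor concentrations reproducibly raise the signal, extra receptor may be reaching the surface, even with endocytosis blocked. Try incubating on ice, rechecking Kd and equilibration time.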